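A hasty reader, seeing an antibody stain its protein throughout a cell except in small nuclear bodies, would declare the protein absent there. Yet a fluorescent tag can reveal it inside. Possibly the antibody's sites are masked, or it penetrates poorly. Any probe needs access before its silence means anything.

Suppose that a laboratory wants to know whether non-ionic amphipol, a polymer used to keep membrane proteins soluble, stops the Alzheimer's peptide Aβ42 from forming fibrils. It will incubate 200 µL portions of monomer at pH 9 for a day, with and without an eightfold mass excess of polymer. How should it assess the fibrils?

The customary choice, thioflavin T, glows on binding fibrils, so it needs access just as the antibody does. Polymer clinging to those fibrils could exclude it, making an ineffective additive look protective.

Indeed, this mixture can be rich in fibrils while barely brightening, possibly through such a coating. The same polymer does keep Aβ42 fibril-free when it traps oligomers, small clusters already formed in detergent, and fluorescence hardly separates the two outcomes.

No tag is needed here, because fibrils can be seen directly. Once the polymer-free control has formed them, examine both samples by negative-stain electron microscopy, comparing several fields. Include polymer alone, whose 5 nm spheres resemble oligomers. Claim inhibition only if the images support it.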